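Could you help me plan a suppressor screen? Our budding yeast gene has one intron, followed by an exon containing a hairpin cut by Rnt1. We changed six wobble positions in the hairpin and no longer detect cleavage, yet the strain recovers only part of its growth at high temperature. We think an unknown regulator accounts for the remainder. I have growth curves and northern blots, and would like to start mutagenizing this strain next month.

Your six changes lie downstream of a working splice donor. If they created an acceptor, the spliceosome could be diverting the uncleavable transcript into decay, and your screen could recover suppressors of a defect you introduced. Establish that the remaining growth defect is real first.

1. Examine the recoded region for new acceptor motifs (pyrimidine, adenine, guanine), particularly behind a pyrimidine-rich tract and a possible branch point.
2. Remove a few codons from the hairpin tip in a separate strain, keeping the frame. Verify protein function and loss of cleavage.
3. Amplify cDNA across the donor, native acceptor and edit, and sequence any extra products. An exosome-deficient background helps preserve them.
4. Compare heat tolerance with and without a donor mutation in the wild-type, recoded and deletion strains. These controls matter because you will also lose normal intron removal.

If donor loss does little alone but lifts the recoded strain to the deletion's level, suspect that you have underestimated cleavage. Screen in a strain free of new junctions, and only if it still has a defect worth explaining.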